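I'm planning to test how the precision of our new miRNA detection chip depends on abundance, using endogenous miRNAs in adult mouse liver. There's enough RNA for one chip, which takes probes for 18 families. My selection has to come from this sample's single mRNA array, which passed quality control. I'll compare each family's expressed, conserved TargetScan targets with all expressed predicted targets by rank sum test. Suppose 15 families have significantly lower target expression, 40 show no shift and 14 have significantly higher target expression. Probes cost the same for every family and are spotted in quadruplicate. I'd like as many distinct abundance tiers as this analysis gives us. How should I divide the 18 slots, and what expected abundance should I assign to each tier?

The analysis returns three statistical groups, and I need to work out how many abundance levels they imply. An abundant miRNA destabilises its targets, and genes highly expressed in the same tissue tend to avoid carrying its sites. Both effects lower target ranks, so the 15 families with downward shifts should be enriched for abundant liver miRNAs.

The 40 without a shift are less informative. Many will be scarce or absent, although some could be well expressed with too few responsive targets to register. As a group, I expect them to be less abundant.

It is tempting to put the 14 with higher target expression below those. But an absent miRNA simply exerts no repression, which is also what no shift suggests. Could relief from repression lift targets above the background? Perhaps slightly, but this compares different genes within one sample, with no baseline for the same genes under repression. Conserved target sets differ in gene function, UTR length and composition, any of which could raise their ranks. I therefore can't read an upward shift as evidence of a third, lower tier.

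Nor would I subdivide the 15 by p value, since significance depends heavily on target count. Having only one array troubles me less, because it passed quality control and comes from the very RNA going on the chip. Overlapping target sets could produce some false positives, but probably won't erase the overall enrichment. Quadruplicate spots give only rough precision estimates, which favours having plenty of families per tier.

I would use two tiers of nine. The expected higher tier gets the nine significant families with the largest downward effects. The expected low or undetectable tier gets nine drawn at random from the other 54, treated as one pool. These labels are relative, with no defensible copy numbers attached. As a precaution, I would report probes at background as nondetections instead of interpreting their coefficients of variation. I am fairly confident the tiers will differ on average, but much less sure of any individual family.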